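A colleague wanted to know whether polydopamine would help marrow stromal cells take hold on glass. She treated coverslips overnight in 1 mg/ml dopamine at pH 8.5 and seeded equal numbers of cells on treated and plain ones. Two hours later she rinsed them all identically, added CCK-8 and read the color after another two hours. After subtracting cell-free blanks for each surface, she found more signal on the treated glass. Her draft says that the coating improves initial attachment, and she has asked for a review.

The whole experiment ended four hours after seeding, which is too soon for differences in division to change cell numbers appreciably. Her reading is sound.

The time to worry is when cells remain for days on a substantial coating of polydopamine alone, laid over a material that already supports them. Contact can then slow proliferation, so a signal that leads for roughly 12 hours falls behind the control over 24–72 hours. Each cell stays about as active, but fewer accumulate. Laboratories disagree on how generally this happens, and anyone extending the culture should check it with daily DNA measurements.

Here, equal seeding and identical rinsing mean that the signal mainly reflects how many cells stayed on the glass. Her surface-matched blanks account for background color. She should report the corrected treated signal divided by the corrected plain signal, with its spread across independent experiments. The claim of better initial attachment can go forward as written, and it needs no proliferation assay to support it.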